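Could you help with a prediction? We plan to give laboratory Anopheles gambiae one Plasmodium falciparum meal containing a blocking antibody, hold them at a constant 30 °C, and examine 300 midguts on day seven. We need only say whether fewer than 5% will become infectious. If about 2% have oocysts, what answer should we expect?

Most people would worry about sampling error with so few positives, but six in 300 gives an upper 95% confidence limit a little above 4%.

You are also letting an intermediate stage speak for the final one, which overstates success when later steps fail. They do fail here: conversion from oocysts to gland sporozoites, nearly complete at moderate temperatures, collapses above 28 °C to roughly one in seven at 30 °C. An estimate of the actual infectious fraction would need that as a separate probability.

But you are asking only about a ceiling. Sporozoites come from oocysts, so later losses can only push you further beneath it. Expect the answer to be yes. Count the midguts as planned, and report oocyst prevalence, with its confidence limit, as an upper bound on infectiousness.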